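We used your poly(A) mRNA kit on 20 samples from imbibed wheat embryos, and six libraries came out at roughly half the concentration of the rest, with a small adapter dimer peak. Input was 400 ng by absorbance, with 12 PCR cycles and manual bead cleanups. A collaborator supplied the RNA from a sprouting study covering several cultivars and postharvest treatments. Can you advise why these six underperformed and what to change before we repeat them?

Most likely those six contained less intact mRNA than the absorbance reading suggested. Degraded RNA and DNA both absorb at 260 nm but contribute little to poly(A) capture, leaving excess adapter to form dimers. Sprouting damage or harsh postharvest treatments could contribute, as might a few months of warm, dry afterripening, even if the grain germinates fully. The next candidates are polysaccharide or phenol carryover, then losses during bead cleanup.

First, check whether the six share a cultivar, treatment, storage history, extraction date or cleanup batch. Then compare them with two good samples by RNA fluorometry, electrophoresis and absorbance ratios.

If the RNA is intact but overestimated, treat with DNase if needed and repeat with 400 ng measured by fluorometry. If A260/230 is below about 1.8, repurify it on a column. If RIN is below about 7, request fresh extractions, or fall back on plant rRNA depletion for all 20, since the two methods shouldn't be mixed. If only afterripened samples have low RINs, re-extract just one first, since the damage may be in the grain itself. If everything passes, suspect the beads: resuspend them thoroughly, use fresh 80% ethanol and avoid overdrying. Keep 12 cycles and include one previously successful RNA as a control.

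You may not need to repeat them, though. If RNA integrity and insert sizes match the others, half the yield is usually plenty, and an extra 0.8x to 0.9x bead cleanup should remove the dimer. Requantify afterwards, aiming for under about 0.5% dimer because it clusters preferentially.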